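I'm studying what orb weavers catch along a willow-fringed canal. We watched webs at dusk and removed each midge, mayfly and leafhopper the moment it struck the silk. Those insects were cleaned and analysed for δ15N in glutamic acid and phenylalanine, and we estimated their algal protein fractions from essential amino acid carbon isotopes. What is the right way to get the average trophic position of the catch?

What decides the equation is whose tissue went into the instrument. Spider tissue calls for separate handling, because a spider's feeding step appears to raise the glutamic acid minus phenylalanine spacing by roughly 1.9‰ rather than 7.6‰. You analysed insects collected before any spider fed on them, so the conventional calculation applies.

1. Turn each sample's algal fraction, f, into a producer spacing with β = 3.4f − 8.4(1 − f). Assign protein from sunken leaves to the land share.
2. Compute TP = 1 + (spacing − β)/7.64. Midges that eat detritus may come out near 3 through microbial steps, which is no reason to adjust β.
3. Average across the insect groups, weighting each by its share of the protein caught, or by dry mass as an approximation.
4. Carry through the uncertainty in your measurements and in f, together with standard deviations of 0.6‰ on 7.64, 0.9‰ on 3.4 and 1.6‰ on −8.4.

You can report that weighted mean directly as the trophic position of the catch.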